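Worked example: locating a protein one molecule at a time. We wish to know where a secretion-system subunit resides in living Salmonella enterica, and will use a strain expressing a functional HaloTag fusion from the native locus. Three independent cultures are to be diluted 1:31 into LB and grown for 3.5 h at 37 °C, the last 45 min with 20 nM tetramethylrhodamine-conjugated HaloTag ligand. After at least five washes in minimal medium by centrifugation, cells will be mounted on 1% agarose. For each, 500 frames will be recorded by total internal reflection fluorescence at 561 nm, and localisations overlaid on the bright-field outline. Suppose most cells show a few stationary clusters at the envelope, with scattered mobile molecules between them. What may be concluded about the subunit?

If our map turned out to be wrong, where would the error have entered? One candidate is retained dye, since a stuck fluorophore looks like stationary protein and a functional fusion cannot exclude it. But we use only 20 nM ligand, attach it covalently and wash at least five times. Residual dye should give occasional spots, and is unlikely to produce several clusters in most cells across three cultures. An identically treated untagged strain would measure that background.

The other candidate is our interpretation of the optics. Total internal reflection favours roughly the nearest 100–200 nm, so we preferentially see the envelope and undersample the interior. One stationary molecule also yields many localisations over 500 frames. Both limit counting, but neither would make freely diffusing protein stand still.

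We can reasonably conclude that the labelled subunit occupies stationary, envelope-associated sites and also has a mobile pool. The likeliest reading is incorporation into secretion complexes alongside unassembled or exchanging subunits. These images alone do not give copy numbers, whole-cell proportions or evidence of active secretion. Loss of the clusters in a mutant lacking the machine's core would confirm their identity.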